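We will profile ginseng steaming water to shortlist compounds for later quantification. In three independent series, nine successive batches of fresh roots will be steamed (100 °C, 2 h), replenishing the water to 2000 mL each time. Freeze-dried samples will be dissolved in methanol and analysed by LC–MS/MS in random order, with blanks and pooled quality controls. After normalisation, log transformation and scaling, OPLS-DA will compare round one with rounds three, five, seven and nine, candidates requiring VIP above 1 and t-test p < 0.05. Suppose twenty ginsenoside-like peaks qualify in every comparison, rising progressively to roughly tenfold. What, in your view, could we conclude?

With three series and many peaks, OPLS-DA can separate groups on noise alone, so it is worth asking whether these twenty could be chance selections. Chance hits tend to be modest and erratic. The four comparisons do share round one, so an unusually low baseline could make a peak qualify repeatedly, but it would not produce a continued climb from round three to round nine. Twenty chemically related peaks rising progressively to tenfold are evident in the measurements themselves, whatever the model does. Random injection order, blanks and pooled controls also guard against drift and carryover.

The pattern makes physical sense as well. Ginsenosides are not volatile, and nine batches feeding the same volume of water should leave roughly nine times as much as one, with heat-driven conversion possibly adding to some peaks.

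You could conclude that these putative ginsenosides accumulate in the water with repeated steaming. All twenty make a sound shortlist for confirmation and quantification against authentic standards.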